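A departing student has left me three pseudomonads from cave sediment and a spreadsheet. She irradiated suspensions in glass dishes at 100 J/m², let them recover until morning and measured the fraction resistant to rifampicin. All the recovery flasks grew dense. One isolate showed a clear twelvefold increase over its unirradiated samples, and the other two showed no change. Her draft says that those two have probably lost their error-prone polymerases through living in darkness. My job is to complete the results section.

The positive stands, although it may be an underestimate. The two negatives tell me nothing about polymerases yet. Even strains with several Pol V operons can be UV-sensitive, and a large dose can conceal induction of severalfold to tens of fold. Heavy killing is the probable explanation. Dense flasks do not reassure me, because a few survivors can repopulate them.

So the priority is to test well below her dose. I will divide independent mid-exponential cultures among 0, 2, 5, 10, 20 and 100 J/m², matching medium, density and liquid depth, alongside controls with and without Pol V. Survival counts must come directly from those suspensions before dark recovery.

Next morning I will plate to find resistant cells per viable cell. Each dose's median over the zero-dose median gives induction, which I will assess with a rank-based test adjusted for multiple comparisons.

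No best dose is established. If my lowest gives the largest response or poor survival, I will extend downward. Today I am replacing her gene-loss sentence with "inconclusive; lower doses not tested".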